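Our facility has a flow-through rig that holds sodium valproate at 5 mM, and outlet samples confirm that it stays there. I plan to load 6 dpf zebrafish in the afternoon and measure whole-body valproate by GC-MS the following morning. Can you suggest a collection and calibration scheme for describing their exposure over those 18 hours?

Internal concentration reflects the balance between uptake and elimination, and that balance can change even when the water does not. Your rig prevents bath depletion, but a morning sample still cannot stand for the whole night.

Allow for tissue valproate of the order of 100 µM at one hour and only about a third as much at 18 h, close to the five-minute level. Experience differs across labs, so verify that shape in your rig.

Use separate chambers for collections at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, with at least six larvae per pool and three independent days. Give each pool a 15-second wash in 1% bovine serum albumin, and process briefly dipped larvae to measure carryover.

Calibrate the GC-MS in larval homogenate for tissue levels of 5–500 µM, correcting for extract volume. Describe exposure with the measured curve and its trapezoidal area, because a rising exponential cannot represent a fall. If levels drop, check outlet concentration, pH, larval health and metabolites before assigning a cause.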